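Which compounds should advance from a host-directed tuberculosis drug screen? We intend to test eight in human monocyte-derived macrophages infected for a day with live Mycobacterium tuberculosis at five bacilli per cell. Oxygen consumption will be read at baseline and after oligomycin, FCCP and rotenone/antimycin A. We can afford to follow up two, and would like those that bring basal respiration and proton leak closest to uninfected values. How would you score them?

A ranking taken straight from the default output could promote the wrong compounds. With this infection, FCCP exposure leaves the rotenone/antimycin A reading higher than baseline, so the usual subtraction gives negative basal respiration and leak. Any compound that merely reduced that inflated reading would look as though it had rescued the mitochondria.

Add matched wells that receive oligomycin and then rotenone/antimycin A, with no FCCP at any point. Workable final concentrations for your cells are 1.5 µM oligomycin and 2.5 µM each of rotenone and antimycin A. You need these wells for every compound, the untreated infection and the uninfected control. One shared background won't do, because heavy infection lifts non-mitochondrial consumption even in FCCP's absence.

Within each condition, subtract the final FCCP-free rate from baseline to get basal respiration, and from the rate after oligomycin to get leak. Then score how much of the gap between untreated infected and uninfected cells each compound closes. Advance the two that come closest to uninfected cells on these corrected values.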